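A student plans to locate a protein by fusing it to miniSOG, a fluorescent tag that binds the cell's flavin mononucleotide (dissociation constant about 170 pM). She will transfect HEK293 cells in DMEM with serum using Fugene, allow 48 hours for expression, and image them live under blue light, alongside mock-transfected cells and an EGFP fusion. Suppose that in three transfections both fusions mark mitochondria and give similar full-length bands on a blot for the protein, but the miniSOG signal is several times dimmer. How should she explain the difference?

Let's start with what the camera responds to: the number of tags carrying a chromophore, multiplied by how well each absorbs and emits light. The blots suggest similar amounts of intact fusion, so we look at the tags themselves. EGFP has an extinction coefficient of roughly 55,000 per molar per centimetre and a quantum yield near 0.6. For miniSOG, the figures are roughly 15,000 and 0.4. Multiplying, we expect miniSOG to be five or six times dimmer even when fully loaded, and more so at 488 nm, since it absorbs best near 450 nm.

Could the tag be exhausting the cell's FMN and sitting empty? A blot wouldn't show that, and we would need most of the tag unfilled to explain a severalfold loss. But DMEM supplies about a micromolar riboflavin, a large reservoir that cells keep converting to FMN as the tag accumulates over 48 hours. With a 170 pM dissociation constant, even nanomolar free FMN fills most of it. Substantial emptiness or flavoprotein starvation is therefore unlikely, and we have little missing brightness left for it to explain.

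Now, what would we see if miniSOG weren't fluorescing at all? Mitochondrial flavoproteins glow green under blue light, so we could still get a faint mitochondrial pattern. That glow would appear in mock cells and untransfected neighbours too. A signal clearly above theirs at the same settings belongs to the tag, and the matching EGFP pattern supports the location.

She should explain the difference as miniSOG's lower intrinsic brightness, which is about the size expected from its flavin chromophore. It doesn't indicate poorer expression, faulty targeting or FMN shortage, and both fusions support a mitochondrial location. Exciting near 450 nm will help, with brief exposures because miniSOG bleaches and generates singlet oxygen.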